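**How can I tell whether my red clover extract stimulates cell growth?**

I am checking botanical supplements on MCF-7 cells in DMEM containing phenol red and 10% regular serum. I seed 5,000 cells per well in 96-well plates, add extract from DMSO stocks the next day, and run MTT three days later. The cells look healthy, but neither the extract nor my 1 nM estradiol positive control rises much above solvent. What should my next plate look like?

**Best answer:** Use fewer cells and give them completely new medium every day. Until estradiol works, your flat extract result tells you little.

Breast cancer cells condition their medium, apparently with factors that promote growth and blunt estradiol stimulation. Daily spikes, stronger doses and top-ups all leave that material in the well. Background estrogen is a less likely culprit, because your serum contributes only around 7 pM estradiol and phenol red does little.

1. Seed 1,000 cells in 100 µL per well and leave them overnight.
2. Dilute each treatment to its final concentration in fresh, warm medium. For 1 nM estradiol, add 5 µL of 1 µM stock to 5 mL. Keep the solvent equal throughout.
3. Aspirate essentially all the seeding medium, working in small groups of wells to avoid drying. Immediately add 100 µL of treatment down the wall.
4. Repeat every 24 hours until readout, vehicle wells included.
5. Calculate (treated − blank)/(vehicle − blank) with each condition's own vehicle. Include cell-free extract blanks, since plant compounds can reduce MTT directly.
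6. Confirm any increase by counting cells.

Before screening, pilot estradiol at two densities with and without replacement, reading on days two and three. Choose conditions that sustain stimulation without reaching confluence. Replacement often slows control growth, so use the microscope to distinguish that from aspirated cells. To test the cause, add one-fifth volume of filtered three-day conditioned medium at each change, and give comparison wells fresh medium instead. A weaker response points to secreted inhibitors.

Support for this method comes from one laboratory and two cell lines, and the gain varies among subclones. Your pilot needs to validate both the 96-well format and its use with extracts. Replacement and low density can weaken fulvestrant inhibition, so they may not suit an antiestrogen screen. If you need estrogen deprivation, you still need stripped serum.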